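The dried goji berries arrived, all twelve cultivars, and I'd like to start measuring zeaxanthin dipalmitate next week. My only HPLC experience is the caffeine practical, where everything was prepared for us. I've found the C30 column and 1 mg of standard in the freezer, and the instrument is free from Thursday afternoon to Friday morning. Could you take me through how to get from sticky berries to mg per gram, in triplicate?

Freeze 10 g per cultivar in liquid nitrogen, grind, and weigh three 100 mg portions. In dim light, soften each with 1 mL water, then extract with 4 mL portions of hexane/acetone (1:1, 0.1% BHT against oxidation) until colorless, centrifuging and pooling the upper layers. Dry under nitrogen, dissolve in 5 mL MTBE, make up to 10 mL with methanol and filter (PTFE).

Set the autosampler to 20 °C. In a chilled tray, zeaxanthin dipalmitate can read far too low within hours, probably because it crystallizes. Reinject one extract periodically to check for drift.

Dissolve the standard like the extracts (100 µg/mL) and dilute to five levels spanning 2 to 50 µg/mL. Try methanol/MTBE (50:50), 1 mL/min, 10 µL injections and 450 nm. Multiply the curve's µg/mL by 10 and divide by sample mg for mg/g.

About 45 injections at 20 minutes take 15 hours, so extract beforehand, freeze the dried extracts and dissolve them on Thursday. Have a regular user help test one standard and extract first.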